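A hurried reader could conclude that starving Chlamydia of tryptophan leaves a certain gene's transcript whole. In tryptophan-free medium, the bacteria stall and starvation genes switch on, yet that transcript's far end persists. Harsher starvation does deplete it, probably because this effect needs a more severe shortage.

One stimulus, in other words, can have several thresholds, and crossing the lowest says little about the others.

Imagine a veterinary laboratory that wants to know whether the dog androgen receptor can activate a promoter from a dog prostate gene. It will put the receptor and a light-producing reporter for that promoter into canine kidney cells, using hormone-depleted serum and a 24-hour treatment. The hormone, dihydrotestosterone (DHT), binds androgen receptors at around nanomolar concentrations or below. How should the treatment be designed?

Binding offers an inviting shortcut: supply enough hormone to occupy the receptor. But occupancy, like those starvation genes, may be the easy threshold, while activating the promoter is the harder one. The laboratory could write off a perfectly responsive piece of DNA.

There is specific reason for suspicion. In monkey COS-7 cells, the promoter of the human prostate gene PSA can be almost silent at 1 nanomolar DHT and strongly active at 10. A synthetic promoter with two receptor-binding sites already responds well at 1. The promoter thus helps determine how much hormone is needed and how abruptly the response rises, possibly through weaker or cooperating binding sites.

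Laboratories do not all agree, and the dog system needs its own check. Test the natural and synthetic promoters together, with solvent alone and 0.1, 1, 2, 3, 5, 10, 30 and 100 nanomolar DHT. Include cells without added receptor, and judge the promoter from the whole curve.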